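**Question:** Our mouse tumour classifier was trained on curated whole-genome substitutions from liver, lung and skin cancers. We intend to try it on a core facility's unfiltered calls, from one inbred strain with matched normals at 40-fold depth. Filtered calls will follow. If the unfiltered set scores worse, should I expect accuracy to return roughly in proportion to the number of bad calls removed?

**Best answer:** Proportional recovery assumes that mistakes are interchangeable. Where one procedure generates them all, some may be stereotyped, and these probably mislead a model consistently while the haphazard ones merely blur its view.

Your facility's pipeline could produce the same false substitution in liver, lung and skin. If those calls do more harm than their numbers suggest, which needs testing, your forecast would be too gloomy for removing them and too hopeful for removing the others. You might dismiss the one useful correction as too narrow to bother with.

With human genomes, most of the lost accuracy can come back when a single artefact in guanine repeats is deleted and every other failed call stays. I'd suspect a dominant artefact in mice too, but neither the culprit nor its share can be assumed. When the filtered calls arrive, compare failed, passing and training spectra tissue by tissue. Look at the flanking sequence of classes inflated in all three tissues, then remove each candidate on its own. If one dominates, it should close much more of the gap in held-out mice than an equal-sized removal of other failed calls. Use the fully filtered set for actual assignments.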